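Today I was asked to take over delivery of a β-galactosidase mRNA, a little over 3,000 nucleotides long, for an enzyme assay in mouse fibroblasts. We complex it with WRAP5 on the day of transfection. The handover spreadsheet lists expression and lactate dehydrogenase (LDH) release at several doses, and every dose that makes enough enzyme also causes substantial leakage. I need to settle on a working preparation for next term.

I should refrigerate a fully assembled batch for a month and test it against a fresh one. The spreadsheet makes damage look inseparable from dose, but it covers only newly mixed particles. Time at 4 °C can make the same composition gentler while leaving good expression. Perhaps spare peptide joins the particles or sticks to the tube, though neither idea has been tested.

For charge ratio 5, I need 3 nmol of WRAP5 per microgram of RNA. I will dilute each to the same volume in 5% glucose, add RNA to peptide, wait half an hour and sonicate for five minutes before storing. Unmixed stocks will supply the fresh control.

The little evidence available concerns HeLa cells and a much shorter transcript, so my comparison has to decide this. Both batches will go on one plate for four serum-free hours, followed by 10% serum. At 24 hours I will read LDH and compare enzyme levels on one blot. Less leakage with enough enzyme favors storage, whereas losing both signals suggests lost material.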